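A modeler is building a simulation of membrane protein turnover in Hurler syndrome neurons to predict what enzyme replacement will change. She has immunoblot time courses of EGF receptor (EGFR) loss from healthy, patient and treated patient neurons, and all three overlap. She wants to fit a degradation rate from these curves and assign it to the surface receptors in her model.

A band fades only after uptake, delivery and digestion. Ignoring synthesis, and taking each fraction from the preceding step:

Fraction lost = fraction internalized × fraction delivered × fraction digested.

These factors can differ between receptors, so normal EGFR loss cannot exclude a treatable defect on another route. Before sharing one rate, also chase the raft-associated coxsackievirus and adenovirus receptor, triggered with recombinant fiber knob protein, in all three neuronal groups. Calculate 100 × (receptor/actin) ÷ (baseline receptor/actin), and fit each receptor separately. Evidence for selective failure is thin and comes from another storage disease, so let those fits decide.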